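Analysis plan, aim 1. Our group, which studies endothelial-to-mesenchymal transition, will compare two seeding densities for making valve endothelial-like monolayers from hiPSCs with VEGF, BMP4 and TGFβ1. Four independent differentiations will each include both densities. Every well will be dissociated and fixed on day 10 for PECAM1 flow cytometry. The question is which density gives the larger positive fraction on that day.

Culture ends on day 10, the very day the question concerns. In some labs, monolayers specified with these three factors lose endothelial markers over the following six days without induction, so longer assays need their controls checked at the end. Here no living cells enter that interval, and the day-10 stain is itself the endpoint.

We will use the recipe as written, gate single cells, and calculate the PECAM1-positive percentage. We will average replicate wells within each differentiation and report the mean paired difference between densities with its 95% confidence interval.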